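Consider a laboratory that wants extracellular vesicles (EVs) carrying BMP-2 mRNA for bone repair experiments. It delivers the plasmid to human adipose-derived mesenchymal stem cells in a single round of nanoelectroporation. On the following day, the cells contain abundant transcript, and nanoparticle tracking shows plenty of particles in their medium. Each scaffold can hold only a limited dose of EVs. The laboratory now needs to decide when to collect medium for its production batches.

Begin collecting at poration, and choose the end point by measuring EV cargo and particle release separately.

It seems natural to allow 16–24 hours for transcription, packaging and export. However, EV mRNA can peak at about 8 hours, as early as cellular mRNA, and then fall rapidly. Particle release peaks later, near 12 hours, and the cells can remain rich in transcript beyond a day. A culture can therefore look productive while releasing poorly loaded vesicles. Discarding its early medium loses the best material, and prolonged collection dilutes what remains.

1. Prepare plasmid-porated, buffer-porated and untreated cultures. The buffer control matters because poration alone stimulates release.
2. Collect and replace all medium every 4 hours from poration to 32 hours.
3. Isolate small EVs, the main carriers of full-length transcript, by size exclusion. Treat their RNA with DNase.
4. For each interval, determine total particles, N, and total transcript copies, M, using RT-qPCR with a synthetic mRNA standard curve. Loading is M/N. Test for plasmid carryover with reactions lacking reverse transcriptase.
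5. For each possible stopping time, calculate yield, ΣM, and pooled loading, ΣM/ΣN. Stop when later intervals contribute many particles but few copies.
6. Confirm that the pool contains full-length mRNA and produces BMP-2 in recipient cells.

A sensible provisional window is 0–16 hours, which should include both peaks. Because the scaffold limits the particle dose, also test stopping at 8–12 hours, trading some yield for richer vesicles.

Loading appears connected to the mTORC1 suppression and autophagy that follow poration. Recovery from that response may explain the decline, but this is unproven and can be examined by following phospho-S6 and LC3-II. The timings themselves rest on narrow evidence, so measure them again for each cell type, cargo and pulse setting.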